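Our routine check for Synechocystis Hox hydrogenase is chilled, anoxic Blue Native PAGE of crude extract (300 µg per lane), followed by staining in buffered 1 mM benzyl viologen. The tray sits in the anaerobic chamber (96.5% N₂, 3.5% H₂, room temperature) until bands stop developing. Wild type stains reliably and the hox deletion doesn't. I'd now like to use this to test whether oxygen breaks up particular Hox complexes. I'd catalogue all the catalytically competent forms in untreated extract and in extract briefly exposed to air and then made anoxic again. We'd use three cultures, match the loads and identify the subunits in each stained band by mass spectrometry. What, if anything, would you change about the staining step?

The wild-type and deletion results establish that the stain reports Hox, and matched loads from three cultures suit the comparison. The new use asks more, however, because a missing band must now mean that a competent form is absent.

Chilled, anoxic electrophoresis limits damage during separation and treats both extracts alike. Benzyl viologen can accept electrons from the hydrogenase module, so complexes that lose their diaphorase subunits need not become invisible.

Those electrons come from hydrogen, and the only supply is the chamber's 3.5%. That gives about 27 µM in solution, against nearly 800 µM under pure hydrogen. At pH 7 it sets a potential near −370 mV, barely below the roughly −360 mV of benzyl viologen. As reduced dye accumulates, the driving force vanishes and this reversible enzyme passes electrons back to protons. Meanwhile, the dye diffuses out of the band. A strong band can therefore plateau while a scarce or slow form never becomes visible. The end of development does not show that everything competent has stained, and waiting longer need not help.

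Air exposure adds to the problem. Oxidised Hox needs reductive reactivation, which removing oxygen alone does not ensure, and weakly reducing conditions could leave an intact complex dormant. Its missing band would look like disassembly. Mass spectrometry of stained bands cannot recover forms that were never selected, and reliable staining of the dominant wild-type form says little about them.

I would therefore stain both extracts, with the deletion lane alongside, in hydrogen-saturated buffer in a sealed vessel under 100% H₂, handled with appropriate flammable-gas procedures. This adds about 43 mV of driving force and should favour both reactivation and detection of weak forms. As one precaution, excise the matching position wherever a band disappears after air exposure, and check whether its subunits are still there before concluding that the complex broke up.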